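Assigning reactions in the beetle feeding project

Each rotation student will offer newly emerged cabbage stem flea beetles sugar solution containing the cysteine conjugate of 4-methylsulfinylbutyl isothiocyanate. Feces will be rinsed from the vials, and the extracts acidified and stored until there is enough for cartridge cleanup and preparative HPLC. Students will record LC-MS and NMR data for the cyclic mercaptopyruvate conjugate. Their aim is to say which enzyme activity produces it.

Storage and two purification steps stand between the beetle and the identified compound. That compound, the 4-hydroxy form, lacks the cysteine nitrogen and so suggests transamination. However, the extracts also contain a 4-amino form that retains the nitrogen and partly converts to it during both purification steps. The observations behind this are unquantified.

1. Analyze crude extract by LC-MS before cleanup, with a sugar-only diet control to show which peaks depend on the precursor. Look for [M−H]− 295.025, the amino form, eluting before the hydroxy form at 296.009 on reversed phase. Failure to find it does not exclude conversion before injection.

2. If it is present, feed the [¹³C₃,¹⁵N]cysteine conjugate to establish where its nitrogen comes from. The amino form shifts by four daltons and the hydroxy form by three. Identify them by retention time, because both land at m/z 299. This does not reveal which route supplies most of the hydroxy form.

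3. To obtain the amino form, freeze-dry the extract and re-extract it with pure water. Wash with dichloromethane to remove a nitrile that would co-elute, then run preparative HPLC and freeze-dry. This procedure works, though some conversion still occurs.

4. Inject that fraction repeatedly over time. A growing hydroxy peak paired with a shrinking amino peak demonstrates conversion.

5. State in your report that hydroxy amounts may include converted amino form. Do not attribute it all to cleanup, because it is already abundant in stored, acidified crude extracts. The amount made in the animal is unknown.

6. As a first attempt at the enzymology, test whether tissue extracts need a keto acid or oxygen to make each product. The amino form may come from oxidation while transamination operates in parallel. Activity without oxygen does not exclude oxidation.

Carry both activities forward, and clone nothing until an enzyme assay tells them apart.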